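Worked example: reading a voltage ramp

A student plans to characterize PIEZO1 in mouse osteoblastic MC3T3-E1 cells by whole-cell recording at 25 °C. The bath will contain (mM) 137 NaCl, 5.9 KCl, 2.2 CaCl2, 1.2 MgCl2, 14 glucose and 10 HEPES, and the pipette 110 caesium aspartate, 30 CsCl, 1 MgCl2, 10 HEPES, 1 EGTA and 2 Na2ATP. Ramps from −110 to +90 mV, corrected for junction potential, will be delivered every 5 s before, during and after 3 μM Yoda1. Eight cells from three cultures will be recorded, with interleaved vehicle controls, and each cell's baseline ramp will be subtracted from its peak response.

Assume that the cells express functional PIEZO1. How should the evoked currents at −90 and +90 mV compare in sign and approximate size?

Start with the driving forces. PIEZO1 discriminates weakly among monovalent cations, and you have about 143 mM outside and 144 mM inside, so its current should reverse near 0 mV. The driving forces at −90 and +90 mV are then nearly equal and opposite.

Could chloride carry the evoked current instead? With about 150 mM outside and 32 mM inside, it would reverse near −40 mV, so a substantial contribution would reveal itself as a clearly negative reversal potential. Baseline subtraction removes steady chloride conductance, the vehicle recordings reveal drift, and EGTA limits, though it does not abolish, secondary activation by calcium. Chloride conductance would have to rival the PIEZO1 conductance to pull reversal to roughly −20 mV, and nothing here suggests that it would.

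PIEZO1 also inactivates more slowly at positive voltages, and external divalent ions reduce inward conductance somewhat. Both favour the outward limb, but Yoda1 slows inactivation, so I would expect a modest asymmetry.

You should see an inward (negative) current at −90 mV and an outward (positive) current at +90 mV of broadly comparable size, with the outward one perhaps somewhat larger, roughly within a factor of two. The subtracted ramp should be nearly linear or mildly outwardly rectifying and cross zero close to 0 mV. Its absolute amplitude will depend on how much PIEZO1 the cells express.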